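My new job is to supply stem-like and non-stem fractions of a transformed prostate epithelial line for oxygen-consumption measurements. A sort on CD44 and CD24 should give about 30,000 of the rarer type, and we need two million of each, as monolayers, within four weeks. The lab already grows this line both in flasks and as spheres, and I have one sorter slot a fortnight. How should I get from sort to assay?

I need about six doublings during which neither population changes or disappears. My instinct is to reach for sphere medium, since spheres are rich in stem-like cells. But finding mostly one type at the end of a culture may only mean that the rest perished. It doesn't show that the type is held in place, least of all after attachment. I could end up measuring respiration in a mixture on one side and dying cells on the other, and calling the gap a metabolic feature of stemness.

Transformed mammary cells give me grounds for caution. On plastic in mammosphere medium, their CD44-high/CD24-low fraction can generate epithelial CD44-low/CD24-high cells within two weeks, and the sorted non-stem fraction is lost. It's the supplemented serum medium that can keep both for a month or so. No one has established why, and findings conflict between labs, so I can't assume either outcome for prostate.

I'll spend the first slot on choosing a medium. Both fractions, sorted above 99.5%, will grow attached for 14 days in our routine medium, our sphere medium, and DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. I'll compare survival, morphology and markers, carry on with whichever keeps both intact, and recheck CD44 and CD24 weekly and on assay day.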